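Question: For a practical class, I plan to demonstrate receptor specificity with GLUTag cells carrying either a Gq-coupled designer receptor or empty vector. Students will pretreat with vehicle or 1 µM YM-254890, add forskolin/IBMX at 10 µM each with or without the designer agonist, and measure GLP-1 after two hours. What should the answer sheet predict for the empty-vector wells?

Best answer: Your demonstration treats any difference made by a blocker as the work of the pathway being taught. Blockers can also reach other processes that feed the measurement, in which case the reading moves even with that pathway idle. In cultured neurons, for instance, a chloride channel blocker given alone can raise internal chloride, probably because it shifts the membrane voltage and drives chloride through other routes.

Your empty-vector wells have no designer receptor to block, but they do have a stimulated response to disturb. If it falls, students may decide that their control cells carry the receptor, and they will overestimate its contribution in the other wells.

You should indeed predict a fall. YM lowers forskolin/IBMX-stimulated GLP-1 secretion from GLUTag cells without any added receptor. The reason hasn't been established, and diluting it to 100 nM won't eliminate the effect.

For a control that stays level, replace forskolin/IBMX with 300 nM of the phorbol ester PMA. Expect about fourfold stimulation over two hours in 1 mM glucose, with no detectable loss to YM. Before the class, titrate YM against the agonist's calcium response, starting around 100 nM, and check that the agonist's effect on secretion is visible over PMA. Then have students express that effect relative to PMA alone, separately for vehicle and YM.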